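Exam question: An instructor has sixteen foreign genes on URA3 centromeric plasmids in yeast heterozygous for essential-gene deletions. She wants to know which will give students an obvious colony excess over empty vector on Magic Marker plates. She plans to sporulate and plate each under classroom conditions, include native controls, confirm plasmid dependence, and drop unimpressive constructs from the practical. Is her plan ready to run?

Model answer: Candidates are being discarded for resembling a negative control, and small real effects can vanish in such comparisons. Haploid-selection plating can overlook true complementation, probably partly because background growth obscures weak rescue. Laboratories report mixed results, so someone asking whether a gene can sustain life should check each negative by tetrad dissection, counting even small plasmid-dependent deletion spores.

Some of her discarded genes may well complement. Her question, however, is which ones give an obvious difference on these very plates. A gene whose rescue shows only in tetrads would still be useless for the practical, so dissection could not change her choice.

She should run the plan unchanged and choose the clearest plasmid-dependent positives.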